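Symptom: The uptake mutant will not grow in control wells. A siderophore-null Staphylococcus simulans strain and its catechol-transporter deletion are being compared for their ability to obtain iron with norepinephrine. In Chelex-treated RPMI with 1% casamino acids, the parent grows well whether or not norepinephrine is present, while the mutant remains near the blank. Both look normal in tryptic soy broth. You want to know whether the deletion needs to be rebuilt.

Likely cause: The casamino acids may be supplying catechol-like iron carriers. The parent imports them and the mutant cannot, so the strains separate before you add any ligand. The well-fed parent also has little to gain from norepinephrine. Chelex strips metals and may leave such organic compounds behind.

Work through these steps before rebuilding anything.

1. Wash both strains and inoculate four media without norepinephrine: RPMI alone, RPMI with casamino acids, and each of those with about 20 µM FeCl₃.
2. Look for a parent advantage that appears with casamino acids and disappears with iron. Confirm it by restoring the transporter gene. If the mutant still lags with iron, investigate another defect.
3. Move to unsupplemented RPMI, which removes the suspected source. If even iron-replete yield is too low, add filter-sterilized purified amino acids, covering auxotrophies, at the lowest concentration that gives good growth with iron. This replacement is a precaution and must be validated too.
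4. If casamino acids must stay, reserve one lot. Titrate an iron-withholding agent until the parent stops growing unaided but still responds to a known usable catechol. Start with 0.05–0.2% heat-inactivated horse serum and 50–200 µM norepinephrine, and titrate again for each new lot or organism.
5. Accept the medium when both strains grow poorly without ligand, both grow with excess iron, and the known catechol rescues the parent alone.
6. Rerun the experiment. For each strain, calculate gain as blank-corrected OD with compound minus blank-corrected OD without it. Assign uptake to the transporter if deletion reduces the gain and complementation restores it.

Cautions: Evidence for this effect is limited to a couple of staphylococcal species. The carrier may be related to methyl-DOPA, but its identity, amount, and distribution among suppliers are unsettled, so let steps 1 and 2 decide for your bottle. Residual siderophore production can mask the pattern, and acidic medium can bypass it through ferrous iron uptake.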